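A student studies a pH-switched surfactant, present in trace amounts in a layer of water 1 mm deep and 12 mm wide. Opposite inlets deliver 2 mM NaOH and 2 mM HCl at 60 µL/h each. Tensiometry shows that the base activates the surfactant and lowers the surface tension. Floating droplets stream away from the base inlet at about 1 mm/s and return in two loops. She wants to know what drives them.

Surface motion combines pumping, buoyancy and surface stress. For depth h, width L and viscosity μ, balancing hydrostatic pressure against drag gives a buoyant speed of Δρgh³/(48μL). With molar feeds, this can approach 1 mm/s and mimic surfactant-driven circulation. These feeds are only 2 mM, however, so Δρ is around 0.1 kg/m³ and buoyancy supplies a few micrometres per second at most. Pumping, the feed rate divided by hL, is similarly slow. The usual Marangoni reading therefore stands. Balancing surface stress against drag gives Δγ = 4μLU/h, or about 0.05 mN/m at her speed U.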